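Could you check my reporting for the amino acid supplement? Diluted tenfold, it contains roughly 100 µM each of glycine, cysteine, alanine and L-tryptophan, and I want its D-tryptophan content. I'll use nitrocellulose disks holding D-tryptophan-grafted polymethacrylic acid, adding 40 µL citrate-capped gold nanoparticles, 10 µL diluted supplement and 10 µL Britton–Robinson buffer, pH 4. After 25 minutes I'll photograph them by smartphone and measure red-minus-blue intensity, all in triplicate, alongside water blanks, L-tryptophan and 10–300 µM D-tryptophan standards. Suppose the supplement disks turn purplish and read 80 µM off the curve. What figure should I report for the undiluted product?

The arithmetic gives 80 µM × 10 = 800 µM. No correction is needed for dilution on the disk, provided the standards were also added as 10 µL portions. That figure holds, however, only if D-tryptophan caused the colour change, and purple simply indicates that the gold has aggregated.

Glycine and alanine bind gold weakly and are unlikely to matter at these concentrations, while L-tryptophan has its own control. Cysteine is different. Its thiol binds gold strongly and displaces citrate, and near pH 4 the bound, largely zwitterionic molecules reduce the surface charge and link particles through hydrogen bonding and electrostatic attraction. This needs no help from the grafted polymer, so the disk's chiral selectivity offers no protection.

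The amount is sufficient to matter. Adding 10 µL of 100 µM cysteine supplies 1 nmol, or about 17 µM in the drop. For a typical citrate sol of 13 nm particles at around 10 nM, that is roughly enough to coat all the gold. It also exceeds the 0.8 nmol of D-tryptophan supposedly detected. Cysteine could therefore account for much or all of the signal, and neither the water blanks nor the tryptophan controls would reveal it.

No D-tryptophan figure should be reported from this run, since the 80 µM reading is most likely dominated by cysteine and is compatible with no D-tryptophan at all. The next step is to test a mock supplement containing 100 µM each of the four known amino acids, with and without cysteine. Simply subtracting that blank would be unreliable because aggregation is nonlinear. A reportable value requires either chiral HPLC or a repeat after blocking the thiol, for example with N-ethylmaleimide near neutral pH, using identically treated matrix-matched standards and a spike recovery check. That result can then be multiplied by ten.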